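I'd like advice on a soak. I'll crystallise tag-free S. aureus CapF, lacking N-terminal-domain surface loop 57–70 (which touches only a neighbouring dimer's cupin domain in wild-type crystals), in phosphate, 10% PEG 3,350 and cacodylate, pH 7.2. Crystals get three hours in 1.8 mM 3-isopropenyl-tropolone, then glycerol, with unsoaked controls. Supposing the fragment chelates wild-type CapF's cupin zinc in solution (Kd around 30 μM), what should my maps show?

Your maps should show the fragment bound to the cupin zinc, in an otherwise largely unchanged protein. Look for flat positive difference density beside the metal that fits a seven-membered ring, with its two adjacent oxygens chelating the zinc at roughly 2.0–2.2 Å. The isopropenyl group may be less well defined if it can rotate. Unsoaked crystals should show the same zinc with only solvent or a small buffer component in that position.

Removing 14 residues could matter if they supported the fold, formed part of the dimer interface or shaped the binding pocket. Here they form a surface loop in the other domain, and their only contact is with a neighbouring dimer in the lattice. That contact is a feature of crystal packing and is not needed for the solution binding you describe. The deletion may well change the packing, and could make the cupin domain more accessible, but it leaves the zinc ligands and their surroundings intact. There is little reason to expect refolding, so the construct is a reasonable model for this site. Density will naturally differ from wild type around the deletion itself.

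The soak is also ample. At 1.8 mM, the fragment is at about 60 times its Kd, which predicts roughly 98% occupancy if the solution affinity carries over. Even a tenfold weakening in the mother liquor would leave about 85%. Three hours is normally sufficient for a molecule this small to diffuse through a protein crystal. Keep the fragment at the same concentration in the glycerol solution so that it does not wash out.

Calculate the difference map before adding the ligand to the model, then build it as a bidentate chelator, with the isopropenyl density guiding its orientation.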